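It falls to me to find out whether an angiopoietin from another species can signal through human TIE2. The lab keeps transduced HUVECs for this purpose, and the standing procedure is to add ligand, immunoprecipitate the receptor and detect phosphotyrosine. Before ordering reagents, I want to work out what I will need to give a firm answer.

A strong band would settle it, but a faint one would leave me stuck. Mouse Angpt4 reads low by this procedure and still increases TIE2 phosphorylation at junctions in the very same cells. I can't assume that carries over to my ligand, so I will have to look.

That means ordering antibodies against phospho-Tyr992 and total TIE2 and booking the confocal. Confluent cultures will get nothing, ANGPT1 or my ligand, at 500 ng/ml for one hour. My key number is phosphorylated over total TIE2 within junction outlines, compared with untreated cells. I need a few hundred junctions per condition, from random cells in repeat experiments. Spare dishes will go onto a blot with the same phospho-antibody, in case that proves sufficient.

Should both come up empty with ANGPT1 working, I'll try lumen enlargement in HUVEC spheroids before saying inactive, and cells from the ligand's own species before saying species-restricted. Should the junctions alone respond, I'll report that it signals through human TIE2 and continue by imaging.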